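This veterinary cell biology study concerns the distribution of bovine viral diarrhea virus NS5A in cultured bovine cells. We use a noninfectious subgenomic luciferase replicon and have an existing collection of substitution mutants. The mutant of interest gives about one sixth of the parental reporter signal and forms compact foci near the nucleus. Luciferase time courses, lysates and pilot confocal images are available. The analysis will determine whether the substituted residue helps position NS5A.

We will first select two control mutants that are as impaired as the test mutant but altered in functionally separate regions. Comparison with the parent alone cannot distinguish a positioning defect from a consequence of reduced replication.

Replication will be calculated as (luciferase at imaging / luciferase at four hours), divided by the corresponding parental ratio. Controls must match on this value and on viral protein abundance. All constructs will be imaged together at similar confluence, with a polymerase-dead replicon defining background.

The primary outcome will be the shortest distance from each focus to the nuclear outline, summarized per randomly selected positive cell. Focus counts will be secondary. A shift confined to the test mutant will indicate that reduced replication alone is insufficient to explain it. A shared shift will leave specificity unproven. Plasmid results, whether normal or abnormal, will be checked against replicons because expression systems can change localization.

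This approach comes from hepatitis C work, where results are mixed. We will therefore verify the normalization time and control behavior in independent bovine cell experiments.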